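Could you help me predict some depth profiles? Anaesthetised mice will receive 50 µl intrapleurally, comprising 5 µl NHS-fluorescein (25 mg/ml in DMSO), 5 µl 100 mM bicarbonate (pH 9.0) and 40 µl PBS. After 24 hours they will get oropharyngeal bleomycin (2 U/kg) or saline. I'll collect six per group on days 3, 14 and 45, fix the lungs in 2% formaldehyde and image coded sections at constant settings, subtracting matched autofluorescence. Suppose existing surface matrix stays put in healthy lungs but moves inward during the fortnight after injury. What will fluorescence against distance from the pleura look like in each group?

The microscope detects any fluorescein retained after fixation, so free dye or labelled soluble protein seeping inward could imitate matrix movement. However, the NHS ester reacts or hydrolyses within minutes to hours, well before bleomycin is given. Hydrolysed dye clears or washes out, and soluble pleural proteins drain mainly through parietal lymphatics. Without matrix movement, both groups would therefore show a narrow surface peak with a similar faint tail.

Injury adds autofluorescence, which matched subtraction largely removes, and phagocytes carrying label, which should give scattered puncta rather than substantial fibrillar signal. Matrix turnover could hide transferred label, but matters chiefly by day 45.

Saline lungs should thus show a sharp pleural peak at all three times, falling to background within roughly a few tens of micrometres and dimming gradually. Bleomycin lungs should show a small inward shoulder on day 3, then a lower surface peak and a pronounced, patchy tail on day 14, plausibly reaching a hundred micrometres or more. On day 45, surviving label should still lie deeper than in controls, probably fainter after remodelling. The surface peak will not recover, because replacement matrix is unlabelled.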